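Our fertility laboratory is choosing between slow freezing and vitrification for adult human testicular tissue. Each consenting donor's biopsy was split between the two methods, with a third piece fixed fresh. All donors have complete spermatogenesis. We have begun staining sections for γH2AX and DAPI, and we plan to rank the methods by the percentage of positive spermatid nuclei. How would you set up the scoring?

Before ranking anything, establish that the signal belongs to chromatin. The developing acrosome may attract anti-γH2AX in mouse spermatids, although this is unverified and reports on round spermatids conflict. Test it in your human tissue, because a preservation method that distorts acrosomes could then appear to alter DNA damage. Primary omission and positive sex bodies cannot detect such binding.

1. Add an acrosome marker, such as peanut agglutinin, in a well-separated channel with single-stain controls.
2. In the fresh pieces, examine confocal planes and orthogonal views for overlap at each spermatid step.
3. For steps with overlap, exclude the acrosome plus a margin for measured blur from the DAPI region. Leave the other steps unmasked.
4. Score foci in round spermatids and background-subtracted mean intensity in elongating ones. The latter normally contain γH2AX, so compare like steps instead of pooling positives.
5. If you mask, repeat each donor's analysis with no mask and a broader one. Report lost volume and unscorable cells for each method.
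6. Verify the ranking with an independent antibody and a direct break assay.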